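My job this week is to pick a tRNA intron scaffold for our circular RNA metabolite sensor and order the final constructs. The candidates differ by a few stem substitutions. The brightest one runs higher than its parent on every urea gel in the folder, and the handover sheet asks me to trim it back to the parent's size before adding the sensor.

Trimming assumes there are extra nucleotides, and I have no evidence of any. Small circles can stay partly folded in urea, so substitutions alone may slow them. I could end up deleting bases from a perfectly good scaffold.

Before ordering, I will reverse transcribe parent and candidate RNA, amplify across the junctions with divergent primers, and align the sequences to their precursors. If the junctions match, I will skip the trimming and note shape or modification as possible causes. Only a changed boundary in the reads would justify that redesign.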